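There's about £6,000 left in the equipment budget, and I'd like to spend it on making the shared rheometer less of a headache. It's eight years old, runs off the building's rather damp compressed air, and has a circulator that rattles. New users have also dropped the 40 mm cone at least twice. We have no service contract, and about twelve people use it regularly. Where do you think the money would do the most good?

I'd fix the air first, because moisture can ruin the air bearing, a repair that could swallow your whole budget. As rough allowances, pending quotes:

- Spend £1,000 on a dryer with coalescing and particle filters, matched to the manufacturer's air specification.
- Put £2,000 towards a service and calibration, including checks on the bearing and cone.
- Allow £1,000 to replace the cone if it's bent or nicked, or otherwise to buy beginners a parallel plate.
- Hold £2,000 for the circulator. Clean it, top it up and check for loose panels first, replacing it only if the pump is failing.

If the bearing is already damaged, that takes priority over the cone and circulator. Add a rubber bench mat, and have newcomers practise fitting geometries under supervision.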